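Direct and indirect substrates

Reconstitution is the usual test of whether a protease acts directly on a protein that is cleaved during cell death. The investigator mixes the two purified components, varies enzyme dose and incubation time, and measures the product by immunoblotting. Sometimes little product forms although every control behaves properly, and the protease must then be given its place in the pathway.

A verdict of "indirect" could mistake an unsuitable buffer for an unsuitable enzyme. Standard buffers sit near pH 7.4, whereas stressed cells can become more acidic. Gasdermin E, for instance, is ordinarily a poor caspase-8 substrate, yet at pH 6.5 it is cut markedly better, at the Asp270 site that caspase-3 uses. In acidified cells, caspase-3 appears dispensable for this step. Support is still limited, and other pairs may differ. Therefore, compare the fraction cleaved at pH 7.4, 7.0 and 6.5, with enzyme-free controls, and judge the protease at the pH measured inside stimulated cells.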